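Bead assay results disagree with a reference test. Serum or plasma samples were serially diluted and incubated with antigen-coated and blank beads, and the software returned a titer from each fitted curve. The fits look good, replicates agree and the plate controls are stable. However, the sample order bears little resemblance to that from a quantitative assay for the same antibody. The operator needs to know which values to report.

A likely cause is that the reported titer is an EC50, the dilution at which a sample falls halfway from its own maximum. Polyclonal samples can have maxima that are orders of magnitude apart. A dim curve can therefore fit beautifully and still outrank a far brighter one.

To diagnose this, turn off any percent-of-maximum scaling and display all samples on one graph. Then act on what you see.

- If the curves flatten at very different levels, replace EC50 with a measure that retains height. Subtract the blank beads and integrate signal over an identical log-dilution interval for all samples. Alternatively, take log(antigen signal / blank signal) at one reproducible, near-maximal dilution. Try 1/100 first, since more concentrated plasma risks noise and prozone suppression.
- If only the brightest samples pile up at one level, suspect a bead or detector limit and dilute them more.
- If all curves reach the same level, EC50 remains reasonable, so look elsewhere for the disagreement.

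This remedy has not been established across platforms. Confirm that it improves Spearman correlation with your reference test before reporting semiquantitative values.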